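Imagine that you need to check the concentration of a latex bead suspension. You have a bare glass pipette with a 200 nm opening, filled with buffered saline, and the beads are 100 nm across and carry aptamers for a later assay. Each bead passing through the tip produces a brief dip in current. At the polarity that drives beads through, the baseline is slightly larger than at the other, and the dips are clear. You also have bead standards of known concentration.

Count the dips at the polarity you already have. Choosing the smaller current matters when aptamers line a narrow, rectifying tip, because switching changes the lining's charge density and permeability, and those effects tend to cancel in the larger current. Here the wall is bare, and each signal comes from a bead physically blocking the opening, so that cancellation cannot occur. Keep the voltage, pressure and buffer fixed, plot dips per second against concentration for standards of the same beads, and read your unknown from the line.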